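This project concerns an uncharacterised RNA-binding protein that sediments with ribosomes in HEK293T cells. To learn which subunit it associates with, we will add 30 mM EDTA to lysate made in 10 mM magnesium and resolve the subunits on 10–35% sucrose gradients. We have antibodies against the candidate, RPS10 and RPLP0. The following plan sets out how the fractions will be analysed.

Subunit positions will be assigned from rRNA before any blot is interpreted. Simply matching the candidate to RPS10 could give the wrong answer, because this EDTA dose appears to strip essentially all RPS10 from the small subunit. We expect it near the top, away from 18S rRNA. We also expect RPLP0 to divide between the large subunit and a pool without 28S rRNA.

1. We will run untreated and treated portions of one lysate in parallel and retain every fraction, including the loading zone, where released proteins would otherwise be missed.

2. Each fraction will be split for RNA and protein extraction. Absorbance and 18S and 28S rRNA will locate the subunits independently in each condition, since EDTA makes them less compact and slower to sediment.

3. We will confirm that treatment has collapsed polysomes and 80S ribosomes while leaving rRNA intact.

4. All fractions will be blotted beside input. RPS10 will serve as a marker only in the untreated gradient. Any replacement must first be shown to follow 18S rRNA in our EDTA buffer.

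5. Each band intensity will be divided by the proportion of its fraction loaded. Release will be the summed corrected signal in light fractions lacking the relevant rRNA, divided by the corrected total. Full-length bands there, together with intact rRNA, will point to release rather than degradation.

6. A candidate that tracks 18S or 28S rRNA will be reported as cosedimenting with that subunit. If it moves to the top, its assignment will remain unresolved, because genuine ribosomal proteins can do likewise. Overlap with RPS10 there will not count as evidence of 40S binding.

Support for RPS10 loss is qualitative and narrow, so our own RNA and protein profiles will determine retention under these conditions. They will not establish whether released proteins are free or have partners.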